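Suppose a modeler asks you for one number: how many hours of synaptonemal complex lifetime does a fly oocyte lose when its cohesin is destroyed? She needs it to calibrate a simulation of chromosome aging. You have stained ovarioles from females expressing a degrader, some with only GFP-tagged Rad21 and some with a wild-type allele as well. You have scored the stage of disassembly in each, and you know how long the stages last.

Subtract those two groups and her simulation may inherit only half the real effect. Your heterozygotes also lost cohesin from assembled chromosomes, and that can loosen the complex even though one gene copy normally suffices. They represent partial loss. So go back and stain matching siblings without the degrader, convert stages to hours, and give her the undegraded lifetime minus the degraded lifetime for the tagged-only females. Labs disagree about how general this behavior is, so do the same subtraction for your heterozygotes and see for yourself whether they shift.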